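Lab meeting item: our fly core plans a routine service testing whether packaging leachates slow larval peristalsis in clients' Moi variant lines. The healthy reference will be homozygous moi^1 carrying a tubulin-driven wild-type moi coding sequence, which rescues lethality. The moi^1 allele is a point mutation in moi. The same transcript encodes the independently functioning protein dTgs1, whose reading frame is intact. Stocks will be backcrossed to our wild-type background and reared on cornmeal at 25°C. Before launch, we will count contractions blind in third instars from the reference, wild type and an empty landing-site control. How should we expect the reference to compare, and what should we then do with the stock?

Expecting the reference to match wild type assumes that the background and insertion are neutral, that the transgene replaces Moi adequately, and that moi^1 damages nothing else. Backcrossing and the landing-site control largely address the first point. Tubulin-driven expression is not native, but it is broad, and rescue of lethality shows that the protein works. Survival, however, is a much less demanding test than normal peristalsis.

The weakest assumption is that an intact dTgs1 reading frame means a normal amount of dTgs1. The proteins function independently, but they are made from one message. A point mutation in moi could alter that message's splicing or stability, or change how many ribosomes reach the dTgs1 start codon. A moi coding sequence inserted elsewhere would repair none of those defects, and backcrossing could not remove them, because the cause would be the moi^1 mutation itself. Your homozygotes could then have enough dTgs1 to survive while remaining partly deficient.

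That would matter for this particular assay. Tgs1 hypermethylates snRNA caps and works with the SMN complex in snRNP maturation, a pathway to which larval motor function is sensitive. A shortfall would most plausibly reduce contraction frequency. A slow reference could make impaired client lines look healthy and distort the apparent effect of leachates. Your blind comparison can detect a baseline deficit, but those three genotypes cannot identify its cause.

I would therefore expect the reference to contract more slowly than both controls, although reduced dTgs1 expression is an inference from the shared transcript and the size of any effect is unknown. The risk is substantial enough to withhold the stock as a healthy reference. Add one group to your planned comparison, the same stock carrying a wild-type dTgs1 transgene as well. If that corrects a deficit, keep the original as a partial dTgs1 loss-of-function line and adopt the doubly rescued stock. Until a rescued stock has matched the controls, use your background-matched wild type as the reference.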